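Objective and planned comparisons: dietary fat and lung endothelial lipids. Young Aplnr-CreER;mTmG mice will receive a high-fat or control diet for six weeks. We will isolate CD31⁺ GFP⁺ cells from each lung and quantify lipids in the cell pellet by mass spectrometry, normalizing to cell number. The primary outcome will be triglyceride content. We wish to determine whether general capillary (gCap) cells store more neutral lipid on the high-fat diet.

We will report these pellets as gCap-enriched Aplnr-lineage endothelium and locate any lipid increase in tissue before assigning it to gCap cells. In young sham and bleomycin-treated mouse lungs, this driver also labels arterial and venous cells, roughly 4% of labeled cells in sections. We will assume that such a minority is present on both diets. A few lipid-laden cells could raise the pellet's triglyceride content, and capillary markers would not expose them, because the minority shares many of those markers.

Frozen reporter sections matched for age and diet will be stained for neutral lipid. Veins and arteries will be identified by anatomy with Slc6a2 and αSMA staining, and droplets within GFP⁺ cells will be scored by vessel class, with the mouse as the unit of analysis.

We will also pilot CD157⁻ and Kit-high as candidate gates, adopting them only after validating purity and yield on each diet, since Kit-high may lose activated gCap cells.

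We will conclude that gCap cells store more lipid only when higher pellet triglyceride is accompanied by more droplets in labeled capillaries.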